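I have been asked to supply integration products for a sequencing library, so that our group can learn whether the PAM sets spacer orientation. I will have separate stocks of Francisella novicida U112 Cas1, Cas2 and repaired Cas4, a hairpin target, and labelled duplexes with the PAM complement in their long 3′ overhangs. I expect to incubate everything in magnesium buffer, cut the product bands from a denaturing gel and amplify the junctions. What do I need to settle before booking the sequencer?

Cas1 keeps Cas4 from cutting long overhangs when these proteins are purified separately. If I combine everything at once, I will have no visible product to excise and no sound basis for counting orientations.

Giving Cas4 a head start restores the bands. They could still contain imprecisely shortened DNA, so only the junction reads can tell me about PAM removal and orientation. I will treat each duplex with 5 µM Cas4 alone for 30 minutes at 18 °C, add Cas1, Cas2 and hairpin for 30 minutes at 30 °C, and build the library from those products.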